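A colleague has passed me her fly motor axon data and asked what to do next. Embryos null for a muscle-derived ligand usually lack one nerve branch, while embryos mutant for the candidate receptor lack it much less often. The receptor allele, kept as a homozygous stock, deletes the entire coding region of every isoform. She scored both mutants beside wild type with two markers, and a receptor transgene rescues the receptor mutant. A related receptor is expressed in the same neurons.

Calling this candidate the sole receptor would leave most of the ligand's effect unexplained, and discarding it would ignore a real, rescuable defect. A second receptor is the natural explanation, provided the mild phenotype reflects complete loss of the first.

That condition fails when an allele still makes useful protein, as can happen with a promoter deletion or a frameshift that spares an isoform. Here all the coding sequence is gone. The mothers are homozygous too, so they cannot load the eggs with the product. There is no source of residual receptor, and making another null would only delay things. I will go ahead with the double mutant.

First, I will obtain a verified null of the related receptor and check its map position. If the genes are on different chromosomes, I will combine them using marked balancers. If they are linked, I will recover a recombinant. Either way, I will confirm both lesions by PCR.

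Second, I will collect wild type, each single mutant, the double mutant and the ligand null at the same temperature and stage. Careful staging matters because a late branch could be mistaken for a missing one.

Third, I will score the same segments blind to genotype, recording how often the branch is affected and whether it is shortened or absent. I will use both of her markers.

Fourth, if the double is worse than either single, I will restore the related receptor in neurons to check that its loss caused the enhancement.

A double that approaches the ligand null would support the two receptors sharing this signal, although binding would need its own test. A double no worse than her single mutant would send me to other candidates. A double worse than the ligand null would suggest that the receptors also have other inputs. I will request the stock today.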